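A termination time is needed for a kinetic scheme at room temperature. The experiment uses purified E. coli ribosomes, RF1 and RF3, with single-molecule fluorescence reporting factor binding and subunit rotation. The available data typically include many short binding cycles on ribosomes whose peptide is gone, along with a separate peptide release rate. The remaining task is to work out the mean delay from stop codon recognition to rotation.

Adding the release time to those short cycles can understate the delay tenfold at 20°C. The cycles come from already activated ribosomes, whereas newly terminating ones wait roughly 15 to 30 s with short peptides, even at saturating RF3. Release itself needs only about 0.5 s.

To correct this, repeat the measurement on peptidyl-tRNA complexes and time rotation from each ribosome's first RF1 binding. Keep later bindings in a separate set. Acquire for about six minutes at 10 frames per second.

If first waits still look short, check bleaching and temperature. Dyes that last only as long as the mean wait lose half the events, so aim for about 300 s. A warm stage also shortens activation, which takes under a second at 30°C.

To confirm the value, measure bulk turnover with excess termination complexes and saturating RF3. Divide the amount of active RF1 by the initial release rate, and expect rough agreement with the first-binding wait.

These planning figures rest on short peptides and one stop codon, so measure your own construct.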